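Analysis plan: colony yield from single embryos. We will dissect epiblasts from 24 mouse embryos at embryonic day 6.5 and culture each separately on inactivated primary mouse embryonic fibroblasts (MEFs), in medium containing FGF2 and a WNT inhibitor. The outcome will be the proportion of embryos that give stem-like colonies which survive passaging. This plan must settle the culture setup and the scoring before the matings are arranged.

We will use MEFs as proposed. Feeder choice is a serious problem when stage X chicken blastoderm cells are put into this type of medium. With Rugao yellow chickens, only about a tenth of embryos give stem-like colonies on primary MEFs, whereas most or all do on the STO fibroblast line. Our embryos, however, are mouse embryos, and MEFs are an established support for deriving mouse epiblast stem cells with FGF2 and WNT inhibition. Whatever explains the chicken difference, it gives us no reason to change feeders or divide these embryos between feeder types.

The work will proceed as follows.

1. Plate inactivated MEFs on gelatin the day before dissection, and confirm the next morning that they form an even, healthy layer.
2. Stage each embryo and separate its epiblast from the extraembryonic tissue and visceral endoderm. Record any exclusion for dissection damage before plating, so that growth cannot influence that decision.
3. Place each epiblast in its own well, recording its litter, and change the medium daily.
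4. Photograph the wells on a fixed schedule. Count an outgrowth as stem-like if it contains flat, compact colonies of cells with large nuclei and little cytoplasm.
5. Passage outgrowths as small clumps onto fresh MEFs, keeping each embryo's cells separate.
6. At passage five, stain a sister well for OCT4 and SOX2. Count an embryo as successful if its culture is still expanding and expresses both.
7. Divide successful embryos by all embryos plated, and report the proportion with a 95% binomial confidence interval. Give the counts for each litter too, and list contaminated wells separately.

Each embryo contributes one outcome, however many colonies it produces. We will arrange the matings and prepare our usual MEFs for all 24 wells.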